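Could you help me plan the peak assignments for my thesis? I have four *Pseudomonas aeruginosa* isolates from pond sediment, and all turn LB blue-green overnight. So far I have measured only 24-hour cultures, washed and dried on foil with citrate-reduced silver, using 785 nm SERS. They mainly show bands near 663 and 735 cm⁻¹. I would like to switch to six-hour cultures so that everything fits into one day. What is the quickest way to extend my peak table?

Build a separate table for the younger cultures, because their main contributor may be different. Your overnight spectra might suggest that washing disposes of pyocyanin, but it only clears the surrounding liquid. Drying with colloid apparently releases whatever the bacteria contain at that moment. At six hours, that can include enough pyocyanin to swamp the nucleobases, even in a strain that shows almost none when taken from blue-green broth the next day.

I would proceed in this order.

1. Run pyocyanin, guanine, adenine and uracil on your own silver. Look for the pigment around 1350, 1560 and 1600 cm⁻¹ and the three bases around 663, 735 and 799 cm⁻¹ respectively. Judge matches by the full pattern, since individual peaks overlap.
2. Start all four isolates at OD 0.15 and collect at about 3, 6 and 24 hours. Check that these correspond to early exponential, late exponential and stationary growth in your LB. This is the most informative step.
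3. Set every sample to OD 0.3 and plate it. Otherwise crowding on the silver could masquerade as an age effect, even after normalisation.
4. Take 1 mL, wash the cells three times with water and mix them with 80 µL of colloid. Let 10 µL drops dry on foil for 90–180 minutes.
5. Read the ring with a roughly 60 µm spot, or average plenty of points.
6. Include plain colloid, sterile LB and filtered final wash. Also spin down a cell–colloid mixture without drying it and measure the supernatant. If the pigment appears only with dried cells, release is a better explanation than poor washing.
7. Do triplicates on three different days, then fix the harvest time that reliably shows the features you want.

Six hours may well prove your most consistent choice. However, the evidence is narrow, the pigment's location inside cells is inferred, and not every isolate shows it, so assign each of the four independently.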